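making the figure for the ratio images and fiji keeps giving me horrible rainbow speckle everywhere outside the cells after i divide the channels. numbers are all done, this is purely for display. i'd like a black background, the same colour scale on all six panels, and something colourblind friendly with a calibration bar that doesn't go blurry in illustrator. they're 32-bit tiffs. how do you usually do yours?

The speckle comes from dividing noise by noise, so I'd mask the background using an intensity image. Work on copies.

- Sum the two channels, blur with a sigma of 1 to 2 pixels, and threshold to make a mask with cells at 255 and background at 0. Use the same rule for all six.
- Convert the mask to 32-bit and divide it by itself in Image Calculator, giving 1 inside and NaN outside. Multiply your ratio image by this, with 32-bit output.
- Apply mpl-viridis, then enter identical limits for every panel under Brightness/Contrast, Set.
- Convert to RGB. If the background takes on viridis's dark purple, use Create Selection on the original binary mask, transfer it with the ROI Manager, and Clear Outside with the background colour set to black. Alternatively, mpl-inferno starts at essentially black, though low ratios then fade into the background.
- Save as TIFF and place in Illustrator.

For the bar, make a new 8-bit ramp image, about 1024 by 64 pixels, apply the same LUT and save it as RGB. Add the outline, ticks and your limits as text in Illustrator, so they stay sharp. Turn off downsampling when exporting the PDF, and record the first panel with the macro recorder to repeat it on the other five.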